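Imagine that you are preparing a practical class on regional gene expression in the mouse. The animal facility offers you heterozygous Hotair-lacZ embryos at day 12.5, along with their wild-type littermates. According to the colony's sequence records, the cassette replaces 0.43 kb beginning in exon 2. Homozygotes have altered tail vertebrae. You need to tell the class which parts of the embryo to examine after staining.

Two alleles of one long non-coding RNA gene can share a phenotype and still differ completely as reporters. So the vertebrae cannot answer our question, and we look at the breakpoints.

Trouble at Hotair comes with the near-complete replacement that begins in exon 1. It keeps the promoter but fails to report, possibly because elements in the first exon or intron are lost, although that explanation remains untested. Had the facility offered those embryos, you would expect little or no specific blue.

Now read the colony record again. This replacement begins in exon 2, leaving the first exon and intron intact, and it is the design known to follow the endogenous RNA. The ordinary expectation therefore holds, and the stain should appear where Hotair is normally expressed.

Tell your class to examine the tail bud and genital tubercle. Run the usual X-gal stain for up to 24 hours, with the littermates showing background and a proven lacZ specimen checking the reagents. The students can read the specific signal as Hotair expression.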